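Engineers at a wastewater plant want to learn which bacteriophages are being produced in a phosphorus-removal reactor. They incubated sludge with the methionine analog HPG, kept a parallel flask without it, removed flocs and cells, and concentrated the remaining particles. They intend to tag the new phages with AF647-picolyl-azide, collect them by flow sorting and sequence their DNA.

Start with a six-hour, oxygen-free click reaction containing just 0.1 µM dye.

**1. How is it carried out?**

Wash both concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters. Using argon-bubbled solutions, prepare fresh 250 µL reactions containing the dye, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. Incubate in nearly full, capped tubes at room temperature, away from light. Rewash, stain with SYBR Gold, refrigerate and sort within 12 hours, gating above the no-HPG control.

**2. Why not stop at the customary 30 minutes?**

Phages carry so little protein that labeling sufficient for bacteria may leave them undetected. Argon keeps Cu(I) active while the dilute dye reacts, which can improve both signal and background and still leave amplifiable DNA.

**3. Will this transfer to sludge?**

That is uncertain, because the conditions come from coastal water. Run both concentrates for both durations, comparing separation at unchanged settings and contig recovery at matched particle counts and depth. Accept 30 minutes only if the labeled phages resolve clearly.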